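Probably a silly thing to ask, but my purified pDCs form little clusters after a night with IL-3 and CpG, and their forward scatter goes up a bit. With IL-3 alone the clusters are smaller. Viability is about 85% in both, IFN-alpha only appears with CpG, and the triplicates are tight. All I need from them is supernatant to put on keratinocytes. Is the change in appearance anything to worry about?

No, that's just how healthy, activated pDCs look. CpG makes them enlarge and stick together, and IL-3 does the same more mildly, which explains the smaller clusters. With 85% viability, tight triplicates and IFN-alpha only after CpG, I'd go ahead and use the supernatant.

1. Spin the cultures at about 300 to 400 g for 5 minutes, without trying to break up the clusters. Transfer the supernatant and spin again at about 2,000 g for 10 minutes to clear debris.
2. Freeze single-use aliquots at -80 °C, keeping one to measure IFN-alpha so you can compare donors or match doses.
3. Start with about 5, 10 and 25% supernatant in keratinocyte medium. Keep the proportion of pDC medium equal across wells, since its serum and calcium can push keratinocytes to differentiate.
4. Include your IL-3-only supernatant and cell-free medium incubated with IL-3 and CpG. The CpG carries over, so that second control separates its direct effects from those of anything the pDCs secreted.

For a quick check that the keratinocytes have responded, measure MX1 or ISG15 transcripts at around 6 hours, then use the lowest dilution series dose that gives a clear response.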